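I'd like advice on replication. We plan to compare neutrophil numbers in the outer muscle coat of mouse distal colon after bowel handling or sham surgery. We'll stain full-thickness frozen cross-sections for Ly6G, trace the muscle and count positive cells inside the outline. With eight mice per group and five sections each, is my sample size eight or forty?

Replication helps only if the right cells are counted, and a lone marker overcounts wherever something else shares it. The "nuclear" protein c-Jun, for instance, also occurs in some cells' mitochondria, making pure preparations seem contaminated. Likewise, distal colonocytes express Ly6G and inflate whole-section neutrophil counts.

Your sections may well show that staining. To affect your answer, though, those cells would have to lie within your outline, and the submucosa separates the mucosa from the muscle you are tracing. Keep the stain as planned.

Your sample size is eight per group, since surgery is assigned to mice. Pool each animal's five sections into one count per length of wall, and compare those values.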